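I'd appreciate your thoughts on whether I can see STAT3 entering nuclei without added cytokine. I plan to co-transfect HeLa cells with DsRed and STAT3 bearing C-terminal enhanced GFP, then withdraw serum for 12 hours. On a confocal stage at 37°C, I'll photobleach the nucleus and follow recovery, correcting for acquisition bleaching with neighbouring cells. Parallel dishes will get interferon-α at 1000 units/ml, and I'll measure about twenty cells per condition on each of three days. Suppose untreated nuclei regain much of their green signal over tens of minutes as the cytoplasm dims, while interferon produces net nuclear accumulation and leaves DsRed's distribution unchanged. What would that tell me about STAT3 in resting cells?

Let's start with what the tag does besides glow. It sits near the transactivation domain and could alter transcription or phosphorylation. But we're measuring transport, and accumulation with interferon shows that the fusion still responds. To mislead us, GFP would have to create nuclear entry, which is unlikely when it has no import signal and makes the protein roughly 115 kDa. Cleaved GFP could diffuse in, but it would equilibrate faster and ignore interferon, so it is unlikely to dominate. An anti-GFP blot would confirm that.

Next we have the laser and DsRed. Reversible GFP bleaching or green emission from immature DsRed could add some signal, but neither explains slow nuclear recovery paired with cytoplasmic loss. Serious envelope damage would let the fusion flood in quickly.

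Finally, serum withdrawal removes outside stimuli, but HeLa cells can make their own IL-6. That leaves some basal phosphorylation possible, although it doesn't affect whether entry occurs without added cytokine.

We can conclude that STAT3, as reported by this fusion, continually enters resting nuclei over tens of minutes. Since its distribution is otherwise steady, export must balance import, and interferon shifts that balance. To claim that entry also needs no tyrosine phosphorylation, we would repeat this with Y705F.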